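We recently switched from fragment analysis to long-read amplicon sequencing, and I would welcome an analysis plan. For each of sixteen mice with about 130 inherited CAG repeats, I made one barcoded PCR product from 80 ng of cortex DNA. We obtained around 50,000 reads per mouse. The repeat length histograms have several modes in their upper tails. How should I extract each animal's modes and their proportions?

Most people would first fit a mixture model and bootstrap the reads for error bars. Those intervals would be too narrow, because they describe sampling from one finished PCR. If relatively few long molecules seeded that product, deep sequencing simply measures their chance pattern very precisely. Resequencing the library has the same weakness.

Make three to five new amplifications from every mouse's genomic DNA, and give each its own barcode. For a few mice, make eight. This pilot matters because the evidence for wandering peaks is slim, comes from capillary traces, and does not establish the cause. With a pilot standard deviation s and a desired standard error d, raise the number per mouse to (s/d)² where necessary.

Convert each barcode's histogram to proportions and fit it separately. Match modes using a tolerance well under the gap between neighbors. Your table should show each mode's average length and share, the standard deviations between reactions, and how many barcodes support it. Finally, repeat some samples with triple the DNA. Trust modes that hold their place, and fall back on averaged histograms if few do.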